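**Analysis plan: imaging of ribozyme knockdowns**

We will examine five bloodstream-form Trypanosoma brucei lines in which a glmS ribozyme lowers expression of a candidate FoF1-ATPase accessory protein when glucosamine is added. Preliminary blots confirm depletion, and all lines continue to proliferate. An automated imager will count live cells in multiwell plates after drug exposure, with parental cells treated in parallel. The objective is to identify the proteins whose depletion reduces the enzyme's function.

The conventional endpoint would be oligomycin sensitization, but its roughly twofold shift after strong depletion leaves little margin for milder defects. We will instead titrate carboxyatractyloside, since restricting ATP delivery through the ADP/ATP carrier can produce shifts of tenfold or more.

The endpoint will be log[EC50(without glucosamine)/EC50(with glucosamine)], with each curve normalized to its own drug-free wells. Parental variation will define the threshold. Supporting evidence is sparse, so both inhibitors will first be compared on a known subunit knockdown. Hits will require native immunoblots and a check of carrier abundance.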